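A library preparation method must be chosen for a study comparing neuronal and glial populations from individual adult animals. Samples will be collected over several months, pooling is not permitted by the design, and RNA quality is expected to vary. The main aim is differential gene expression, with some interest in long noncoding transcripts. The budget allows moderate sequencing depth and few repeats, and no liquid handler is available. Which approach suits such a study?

A stranded, random-primed, low-input total RNA method with ribosomal depletion suits this study best. Random priming tolerates partial degradation, total RNA captures long noncoding transcripts without poly(A) tails, and strand information separates antisense transcripts from overlapping genes. Takara's SMARTer Stranded Total RNA-Seq Pico Input v3 is a good example. It accepts about 250 pg to 10 ng, includes unique molecular identifiers and is manageable by hand.

A sensible workflow is as follows.

- Collect cells into lysis buffer and store them at -80°C. Include DNase during extraction, because genomic DNA can masquerade as noncoding transcription.
- Measure DV200 as well as RIN, aiming for more than 50% of RNA above 200 nucleotides. Samples below 30% are risky.
- Use a common input that the scarcest population can supply, ideally 1 to 5 ng. Keep PCR cycles constant and follow the kit's fragmentation guidance for degraded RNA.
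- Prepare libraries after collection ends, in batches of 8 to 16 with unique dual indexes. Keep each animal's populations together and balance experimental groups across batches.
- Sequence about 40 million read pairs per library, enough for gene-level comparisons and the better-expressed long noncoding transcripts.
- Account for animal in the analysis, since the populations are paired, and check whether RNA quality tracks cell type.

If every sample yields roughly 100 ng or more, a conventional stranded ribosomal depletion kit usually gives more complex libraries. If cost becomes overriding, a 3' counting method such as QuantSeq needs only 5 to 10 million reads, but sacrifices much of the noncoding information. Oligo(dT)-primed SMART-Seq is preferable only for tiny inputs of consistently intact RNA.

With little room for repeats, pilot the kit on spare samples of the best and worst expected quality, and reserve half of each RNA where possible. A shallow run of the final pool will reveal weak libraries before the main sequencing budget is spent.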